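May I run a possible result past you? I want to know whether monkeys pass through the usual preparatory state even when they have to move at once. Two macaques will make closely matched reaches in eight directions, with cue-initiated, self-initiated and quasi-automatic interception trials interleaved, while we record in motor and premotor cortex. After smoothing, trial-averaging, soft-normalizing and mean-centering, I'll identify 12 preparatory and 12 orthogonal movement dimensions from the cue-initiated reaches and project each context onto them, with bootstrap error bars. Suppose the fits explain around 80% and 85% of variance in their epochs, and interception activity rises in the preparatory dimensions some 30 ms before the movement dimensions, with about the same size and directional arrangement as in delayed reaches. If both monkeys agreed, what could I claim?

I'll follow the activity from spikes to projections. Smoothing spreads it in time, but acts equally on both subspaces. It could distort a 30 ms lead if their rise shapes differ greatly, and trial-averaging adds some blur, so I'd treat the exact lag as approximate. Neither readily creates the right preparatory pattern across eight directions. Soft-normalizing reweights neurons consistently, while mean-centering removes what all directions share, leaving a claim about direction-dependent activity.

Projection then leaves behind everything outside the 24 dimensions. Could fitting only cue-initiated reaches make the contexts look too alike? It could hide additional interception activity, so I'd report the variance captured in each context. But discarding other activity doesn't supply a full-sized, correctly arranged preparatory signal. Since interception trials played no part in the fit, finding that signal is a real test of generalization.

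Could movement activity leak into the preparatory dimensions instead? Orthogonality alone doesn't exclude this, but the reaches are closely matched and the fits are good. Leakage should also follow the movement signal, whereas this activity leads it and matches the delay pattern in size and arrangement.

If both monkeys agreed, I'd claim that motor and premotor cortex pass through essentially the usual direction-specific preparatory state even for quasi-automatic reaches, entering it only about 30 ms before movement-related activity begins. Preparation can therefore be very brief and needs no imposed delay. I'd stop short of saying that it is causally required, occurs on every trial, or makes the contexts identical in other dimensions.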